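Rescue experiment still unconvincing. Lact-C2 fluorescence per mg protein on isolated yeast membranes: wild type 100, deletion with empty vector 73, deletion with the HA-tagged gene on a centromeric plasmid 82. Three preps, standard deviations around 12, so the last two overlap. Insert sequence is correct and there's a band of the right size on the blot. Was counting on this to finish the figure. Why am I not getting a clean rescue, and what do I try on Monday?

Your assay is probably too noisy to tell whether it has rescued. With three preps and that scatter, the 9-point improvement has a 95% confidence interval of roughly plus or minus 27, which covers both no rescue and full rescue. If the preps were matched by day, reanalyse the raw values with day as a block.

On Monday, start six independent transformants per strain, including wild type carrying empty vector, and harvest at the same mid-log density in the same selective medium. Process them side by side, read in triplicate, and normalise to lipid phosphate, since variable protein contamination goes straight into your ratio. Try that on leftover membranes too. Six preps should reveal a near-complete rescue, whereas a true 9-point effect would need about thirty.

Include a PS-free cho1Δ strain with the same probe and medium, giving all cultures 1 mM ethanolamine, and subtract its signal. Synthetic medium can raise Lact-C2 background on secretory vesicles, so if your membranes behave similarly, 73 could mean little exposed PS remains. Subtraction won't improve the statistics, but integrated constructs in rich medium may widen your range.

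If rescue really is partial, suspect the HA tag first, as a full-length band doesn't prove function. Next comes expression, either from a non-native promoter or because some cells have lost the plasmid. Start building an untagged version with its own promoter and terminator, and compare colony counts on selective and rich plates to check retention.

If the deletion has a growth phenotype, a spot assay is the quickest way to compare constructs. If only the untagged gene rescues, use that for the figure. If neither does, integrate it and test a fresh deletion for a secondary mutation.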